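A microscopist would naturally assume that a protein able to gather at broken DNA will do so when a laser supplies the breaks. Yet one splicing protein, modestly expressed, hardly responds until drugs interrupt its regular work. It was probably too busy.

A protein analyst might equally assume that a longer list of candidate sequences can only identify more peptides. But each measured spectrum goes to a single winner, and bad candidates can beat good ones. Cells and software share a piece of bookkeeping here: what is spent on one claimant is unavailable to the next.

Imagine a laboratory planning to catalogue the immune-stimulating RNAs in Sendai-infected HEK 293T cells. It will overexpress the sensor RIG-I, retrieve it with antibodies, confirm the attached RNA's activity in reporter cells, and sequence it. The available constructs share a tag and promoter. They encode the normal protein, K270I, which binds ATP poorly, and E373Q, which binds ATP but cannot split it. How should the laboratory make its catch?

One of these baits is bad at letting go, which sounds attractive. But a limited set of traps that never empty will fill with the commonest thing around. RIG-I splits ATP to escape from the cell's own RNA, so E373Q is probably kept busy like the splicing protein, with host RNA winning the places as bad candidates win spectra. The catalogue could miss the very molecules it was meant to list.

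Indeed, E373Q retrieves about three times as much RNA, and that RNA has essentially no stimulating activity, a loss too large for dilution to explain. Higher expression helps the splicing protein, but is no established cure here. The laboratory should use normal RIG-I, or K270I if it needs bait that cannot signal. Before sequencing, it should test about 250 ng per well of a 24-well plate, and proceed only with preparations that clearly outperform an irrelevant-protein pulldown from infected cells.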